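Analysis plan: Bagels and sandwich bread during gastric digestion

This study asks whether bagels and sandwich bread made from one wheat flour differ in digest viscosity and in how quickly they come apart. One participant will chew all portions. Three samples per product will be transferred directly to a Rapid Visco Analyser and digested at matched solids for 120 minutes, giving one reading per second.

All analysed runs will use the standard paddle in a cup fitted with three equally spaced vertical plastic baffles, each 1 × 1 × 50 mm, leaving a gap near 1 mm. Without them, a cohesive bolus can rotate unmixed and give unrepresentative readings.

The primary outcome will be final baseline viscosity, interpreted comparatively. Traces will remain unsmoothed, and the time at which spikes cease will serve as a qualitative indicator of disintegration. Because attributing spikes to caught fragments is an inference, wet-sieving will check breakdown separately.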